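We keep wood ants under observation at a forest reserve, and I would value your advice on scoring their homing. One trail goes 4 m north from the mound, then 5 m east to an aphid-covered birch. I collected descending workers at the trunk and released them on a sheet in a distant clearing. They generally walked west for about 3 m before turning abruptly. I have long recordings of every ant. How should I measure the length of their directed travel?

Foragers from a trail with a corner can change to the next leg's bearing on ground that offers neither pheromone nor recognisable views. Stopping your measurement at the abrupt turn could therefore discard an entire directed run.

Start by breaking each recording at turns greater than 60° that persist for 20 cm or more. Take the heading of each piece from its own starting point. Apply the Rayleigh test to second pieces, then third pieces, using Z = nr² for n ants with mean resultant length r.

Where headings cluster, see which bearing lies within the mean's 95% confidence interval. South indicates the next leg, whereas east suggests backtracking. Check also the direction from each turn to where the mound would lie had the trail moved with the ant.

Turning at 3 m on a 5 m leg is compatible with retracing, as roughly 40–80% of the distance can suffice. Sum the pieces until headings disperse.

Support for this comes from a single desert harvester, and wood ants rely heavily on views, so yours may indeed scatter immediately.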